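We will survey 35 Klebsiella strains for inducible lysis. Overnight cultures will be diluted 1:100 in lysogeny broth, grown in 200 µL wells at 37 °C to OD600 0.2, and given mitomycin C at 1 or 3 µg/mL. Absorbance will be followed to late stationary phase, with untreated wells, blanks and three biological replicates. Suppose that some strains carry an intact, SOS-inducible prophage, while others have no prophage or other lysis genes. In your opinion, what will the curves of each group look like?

The expected result is two distinct curve shapes. Strains with an intact, inducible prophage should keep pace with their untreated wells at first, because DNA damage must activate RecA, the phage repressor must be cleaved, and the phage must complete its lytic programme. Roughly one to three hours after treatment, absorbance should peak and then fall markedly, sometimes approaching the blank. Lysis may come earlier or go further at 3 µg/mL, and survivors may regrow late. Strains without prophages or other lysis genes should continue rising and then level off, while untreated wells of both groups grow normally to stationary phase.

The natural worry is that mitomycin C is toxic in its own right and might make absorbance fall in both groups. These doses can certainly kill many cells, but absorbance measures light scattering, and a dead cell that remains intact still scatters light. Mitomycin C cross-links DNA and does not directly attack the cell wall. Damaged cells typically stop dividing and elongate into filaments, adding mass for some time even when they can no longer form colonies. Direct toxicity should therefore give slower growth and a lower plateau, especially at 3 µg/mL, perhaps with a slight late decline. A steep collapse requires widespread rupture of the cell envelope, which phage holins and endolysins bring about and which the second group has no equivalent means of triggering.

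The two groups should therefore be distinguishable with this design. Expect a rise followed by a pronounced fall in the inducible lysogens, and a rise to a reduced plateau in the others. Score lysis as a reproducible drop from each treated well's own peak, since merely ending below the untreated control is expected in both groups.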